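How much of a specimen must survive for you to measure it? Consider spiders left for years in 95% ethanol at room temperature. You might expect no useful RNA, yet they can supply thousands of coding sequences, probably because drying slows breakdown and overlapping scraps are enough.

Or dissolve a tissue's supporting membrane with collagenase. Much of its collagen IV becomes invisible to standard mass spectrometry searches, but the protein still ranks among the strongest signals, probably thanks to its uncut ends. Each method gets by on a durable fraction.

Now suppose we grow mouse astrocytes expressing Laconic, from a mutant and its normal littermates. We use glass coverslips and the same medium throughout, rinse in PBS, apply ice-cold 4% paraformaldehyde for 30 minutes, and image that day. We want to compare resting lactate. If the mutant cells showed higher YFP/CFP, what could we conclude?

We would be looking for a trace of life after a treatment that ends it, and such traces are easily underestimated. Our ethanol, or collagenase, is the fixative. Our durable fraction might be sensor molecules held in their previous shape. Declare the result impossible, and we might discard a real metabolic difference.

We know that in adult fly mushroom bodies, Laconic and Pyronic keep relative resting differences through 30 to 45 minutes of this fixation. There, lactate dehydrogenase knockdown raises the γ lobes' Laconic ratio, indicating less lactate. So we may suspect less lactate in our mutant, but astrocytes need their own check. Bathe living cultures in 40 mM lactate or PBS alone, then process them exactly like the samples. Lactate should lower the ratio. If it does, we have support for a relative decrease in the mutant. If it doesn't, we should repeat the comparison live.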